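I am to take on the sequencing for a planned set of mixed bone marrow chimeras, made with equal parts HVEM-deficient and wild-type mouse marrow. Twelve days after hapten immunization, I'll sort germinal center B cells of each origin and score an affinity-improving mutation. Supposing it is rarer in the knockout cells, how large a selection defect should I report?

The wild-type sequences will come from cells competing with the knockout. Such neighbors can carry this mutation more often than usual, inflating the apparent defect, just as their reduced division can explain most of a co-transfer gap. I therefore need equally many chimeras pairing wild-type littermate marrow with the same reference marrow, treated identically. I'll compare mutation frequencies for knockout versus littermate, then for the reference across the two groups, calculating intervals from mice as replicates. I'll request those chimeras now and report each change separately.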